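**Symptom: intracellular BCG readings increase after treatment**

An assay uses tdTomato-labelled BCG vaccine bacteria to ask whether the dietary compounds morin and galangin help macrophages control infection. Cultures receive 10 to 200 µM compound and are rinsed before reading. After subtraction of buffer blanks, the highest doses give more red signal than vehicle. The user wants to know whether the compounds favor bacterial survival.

**Likely cause:** Both compounds are flavonol aglycones. At tens of micromolar and above, they can make macrophage cultures brighter in the red channel regardless of microbial load. Rinsing and subtracting blanks may leave this background intact, so even a falling burden can look like growth.

**Action:** Measure the burden by microscopy. Treat matching chamber slides, apply a nonfluorescent acid-fast stain such as Ziehl–Neelsen, and score 200–500 macrophages per culture. Multiply the percentage containing bacilli by the average number per infected cell. With this index, percent inhibition is 100 × (1 − treated/vehicle). Base any IC50 on these counts, and assess macrophage toxicity in parallel.

**Confirmation:** Give bacteria-free macrophages the full dilution series and the same rinses. A concentration is unsuitable for fluorescence if they read above the normal vehicle range, or if the infected signal climbs with dose. Keep plate data only where both checks pass.

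**Caution:** The supporting evidence is narrow and concerns Leishmania assays. Find the onset with your own cells and filters, and verify any cell-blank correction against counts.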